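A hasty reader, seeing secretion barely change after mast cells are electroporated with a gene, would call the gene unimportant. But cells that took up no DNA secrete into the same well, and removing them with a day of antibiotic selection can expose the effect. Any pooled measurement understates a treatment that reached only some members.

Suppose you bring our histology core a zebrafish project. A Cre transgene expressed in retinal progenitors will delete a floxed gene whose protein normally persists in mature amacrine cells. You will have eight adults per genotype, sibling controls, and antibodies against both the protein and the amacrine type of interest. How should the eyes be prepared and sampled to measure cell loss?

A counting field pools cells much as a well does. Cre stands in for electroporation, and any progenitors it misses will contribute normal neurons, making the gene seem less necessary. You cannot select those away in fixed tissue, but you can choose where to count.

Mice show why that matters. Their Rx-cre driver can delete completely in nasal retina and patchily elsewhere, so routine dorsoventral sections sample cells that escaped. That observation is limited even in mice, and for your fish it is only grounds to check.

Mark orientation before removing each eye, and record left or right. Stain pilot wholemounts for the target protein, and define regions by its absence, independently of cell loss. Choose a plane through the best-deleted region, nasotemporal if that is nasal, and report the region separately against matched control fields. If deletion is uniform, any consistent plane will do. Finally, co-stain the remaining amacrine cells of that type for the protein, to distinguish escapers from cells that manage without it.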